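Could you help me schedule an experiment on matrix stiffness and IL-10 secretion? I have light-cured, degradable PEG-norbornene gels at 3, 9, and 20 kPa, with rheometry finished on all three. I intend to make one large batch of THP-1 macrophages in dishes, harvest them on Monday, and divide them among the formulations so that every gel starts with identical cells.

Cast on Monday, but use monocytes that have never seen PMA. A shared macrophage batch looks well controlled, yet dish-differentiated cells can fare badly during photoencapsulation even when monocytes do well.

On Monday, mix 5 million cells/mL into each precursor with 2 mM LAP. Expose thin 30 µL gels to 365 nm light at 10 mW/cm² for two minutes. Transfer each into 500 µL of RPMI containing 10% serum and 200 nM PMA, reserving PMA-free controls.

On Thursday, after 72 hours, wash twice and replace with PMA-free medium before stimulating. Digest four spare gels per condition in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes. Compare CD11b and CD68 by flow cytometry against untreated encapsulated cells and dish-grown macrophages.

Image live/dead staining on days 1, 3, and 7, and divide IL-10 by viable cell number. Do both checks at every stiffness, since unequal survival or maturation could imitate a stiffness effect. Experience elsewhere is mixed, and this order is not established for your stiffer gels.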